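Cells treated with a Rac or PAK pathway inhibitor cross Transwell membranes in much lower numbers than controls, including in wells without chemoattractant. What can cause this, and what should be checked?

The likeliest cause is a general loss of motility, since Rac and PAK support the protrusion and adhesion turnover that cells need to get through a pore. A drop without attractant means that the result can't by itself show a chemotaxis defect. Compare each treatment's attractant response with its own baseline. A similar fold increase suggests that the cells still respond, although counts near zero make that ratio unreliable. Include attractant in both chambers to separate directed movement from stimulated random movement.

Next, consider poor attachment or toxicity. Plate the same suspension on the same coating, count attached cells after 30 to 60 minutes, and run a live/dead stain at the assay endpoint. If attachment is poor, coat both membrane faces with about 10 µg/mL fibronectin and let cells attach before dosing. If they're dying, lower the dose or shorten the exposure. Keep DMSO matched, ideally at 0.1% or less, and aim for 4 to 6 hours if your cells allow it, so that proliferation contributes little.

Shape changes can also matter, because very flat or strongly adherent cells may move on a surface yet struggle through pores. Stain an unswabbed insert with phalloidin and DAPI and image both faces. Few cells anywhere suggests poor attachment or death, whereas plenty of healthy cells on top suggests impaired movement or passage. If nuclei are stuck at the pores, try a larger size, bearing in mind that 8 µm suits most fibroblasts and tumour cells. Check the lower well for detached cells too.

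For the next run, load equal viable numbers counted after any pretreatment, put drug in both chambers, and titrate against a target readout such as phospho-PAK. Confirm with an unrelated inhibitor or, better, knockdown, as NSC23766, EHT 1864 and IPA-3 all have off-target effects. If the result remains ambiguous, track cells live in a gradient chamber, which measures speed and steering separately without requiring them to cross a pore.

In fibroblasts, even unrelated group I PAK kinase inhibitors can mislead together, because inactive PAK appears to drive excess PI3K signalling. This varies between labs and cell lines, so check phospho-AKT, cortactin rings and spreading. Before concluding that migration needs PAK catalysis, see whether the defect survives adding 10 µM LY294002, provided your cells still migrate in LY294002 alone.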